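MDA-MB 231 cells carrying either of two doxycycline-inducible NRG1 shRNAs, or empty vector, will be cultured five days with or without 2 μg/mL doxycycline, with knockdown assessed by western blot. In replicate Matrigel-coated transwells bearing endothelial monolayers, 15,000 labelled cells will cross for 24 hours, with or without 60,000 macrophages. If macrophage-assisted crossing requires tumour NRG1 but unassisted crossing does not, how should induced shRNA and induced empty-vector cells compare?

Let's draw four boxes, with induced empty vector and induced shRNA each tested with and without macrophages. The hypothesis says that NRG1 contributes only to the extra crossing that macrophages provide, so we want to compare that boost between lines.

Could a hairpin reduce crossing by silencing something else or making the cells sick? It could, but we have two hairpins, which are unlikely to share a sequence-specific off-target effect. General toxicity or poor motility should also lower crossing without macrophages. To fool us, both hairpins would have to disrupt the macrophage response selectively through something other than NRG1. That is unlikely if they agree and the western confirms knockdown.

We should also consider doxycycline, which can affect mitochondria and matrix metalloproteinases. At 2 μg/mL, any effect on crossing is probably modest, and our induced empty-vector cells receive the same exposure. The cultures without doxycycline let us see such an effect, along with any baseline differences between lines.

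So we expect induced shRNA and induced empty-vector cells to cross about equally without macrophages. With macrophages, empty-vector crossing should rise, while both knockdown lines should cross substantially less than that control, approaching their own unassisted level. Partial knockdown may leave some boost, and uninduced shRNA cells should retain the full response unless expression is leaky. That selective loss of macrophage assistance would support a requirement for tumour NRG1.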